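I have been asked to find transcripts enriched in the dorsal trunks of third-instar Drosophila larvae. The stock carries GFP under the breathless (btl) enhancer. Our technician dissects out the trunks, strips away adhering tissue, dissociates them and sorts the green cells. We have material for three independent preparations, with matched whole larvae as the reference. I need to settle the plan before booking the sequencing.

The trunks are dissected and cleaned before anything reaches the sorter. That matters because anatomy has already decided which tissue is in the tube.

I would worry about btl if we were dissociating whole embryos. There, a btl reporter labels amnioserosa, lateral ectoderm and endoderm as well as trachea and ventral midline, and the sorter takes whichever cells are bright enough. Enrichment of trachealess can then be as low as about twofold, and subtracting a midline profile leaves the other tissues behind. In our preparation, any green cells elsewhere in the animal are discarded with the carcass. I have no reason to find another enhancer or add a second label, so I will use the ordinary procedure.

1. I will keep the three preparations separate, each paired with whole larvae of the same age from the same culture.

2. We will dissect into cold buffer, dissociate for the same time in each preparation, and filter out cuticle and clumps.

3. I will set the GFP threshold using trunks from nonfluorescent larvae, exclude debris, doublets and dead cells, and collect the positive cells into lysis buffer.

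4. I will extract RNA from the cells and the reference larvae, check its integrity, and make all libraries together from equal inputs with the same kit.

5. After sequencing, I will normalise the counts and test sorted cells against whole larvae, including preparation as a blocking factor and controlling the false discovery rate.

6. As routine quality control, I will check that known tracheal transcripts rise while muscle and fat body transcripts fall, then stain for the candidates we want to pursue.

I can report the result as enrichment in larval dorsal trunk cells. The existing stock will do, and I will book the run.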